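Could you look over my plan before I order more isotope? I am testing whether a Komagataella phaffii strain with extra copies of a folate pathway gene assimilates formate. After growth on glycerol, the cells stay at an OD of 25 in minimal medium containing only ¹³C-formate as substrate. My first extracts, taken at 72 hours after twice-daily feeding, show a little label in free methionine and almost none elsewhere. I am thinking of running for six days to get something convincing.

Shorten the run to about 24 hours. Your extracts may have missed the peak. Formate is a poor energy source, and non-growing cells probably starve on it however often you feed them. Carbon from existing biomass then dilutes the free pools. Methionine can stay labelled while the others fade, which would fit what you saw.

1. Prepare replicate labelled and unlabelled cultures. Sample at 2 hours for entry points, at 24 hours for your main result, and at 72 hours to test for loss. The best time is only loosely established, so keep that last sample.
2. Measure formate at each feed. Divide the concentration consumed since the last feed by the interval and the OD, and bring the main harvest forward if this rate falls steeply.
3. Quench in 60% methanol near −27 °C, filter promptly, and extract in hot 75% ethanol.
4. Compare isotope-corrected M+0 fractions with controls, starting with serine and methionine fragments that lack the carboxyl carbon. Trust only decreases larger than both control error and replicate scatter.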